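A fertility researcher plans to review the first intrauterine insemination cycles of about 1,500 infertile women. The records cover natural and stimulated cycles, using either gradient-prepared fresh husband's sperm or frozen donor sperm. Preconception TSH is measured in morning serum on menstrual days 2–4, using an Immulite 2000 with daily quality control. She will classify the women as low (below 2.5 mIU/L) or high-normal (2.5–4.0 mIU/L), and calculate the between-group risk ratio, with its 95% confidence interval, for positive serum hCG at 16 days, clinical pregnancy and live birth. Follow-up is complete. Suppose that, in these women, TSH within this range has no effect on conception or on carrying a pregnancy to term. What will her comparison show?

For a true null to look like an effect, something must be linked to both TSH group and outcome. Stimulation raises oestradiol and can nudge TSH upward, but sampling on days 2–4 precedes that rise. Morning collection limits circadian variation, and ordinary tube effects or assay imprecision merely swap women near the cutoff. An hCG trigger, if used, is detected by the pregnancy assay, but it has essentially cleared by 16 days and cannot produce a clinical pregnancy or birth.

Gradient preparation and freezing alter sperm number and motility, while age, body mass index, infertility duration and ovarian reserve can also affect success. Since the groups are not randomised, these could confound the comparison. However, sperm handling has no evident link to a woman's TSH, and the patient characteristics are only weakly related to it within the normal range. Even a factor that halved success and was present in 30% of one group against 20% of the other would shift the risk ratio only to about 0.94. A convincing false association would require much larger imbalances than are likely here, and these would show in the baseline characteristics.

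Her comparison should show similar rates in both groups, with risk ratios near 1 and confidence intervals that most likely include 1 for all three outcomes. As a rough illustration, if a quarter of the women are high-normal, a 15% positive hCG rate gives an interval of about 0.75–1.3, and a 10% live birth rate gives about 0.7–1.4. That would argue against a large effect while leaving a small one unexcluded.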